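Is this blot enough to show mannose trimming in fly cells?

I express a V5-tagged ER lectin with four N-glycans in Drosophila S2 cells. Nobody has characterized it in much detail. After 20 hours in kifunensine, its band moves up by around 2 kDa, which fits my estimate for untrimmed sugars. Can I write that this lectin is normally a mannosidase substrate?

A band's position reflects both the polypeptide and its sugars, and a long treatment may alter either. Four glycans keeping one to four extra mannoses apiece gain about 0.6–2.6 kDa. A signal sequence left attached adds around 2–4 kDa. Your shift fits both.

The reason for caution is mammalian EDEM1, whose upward shift after prolonged kifunensine can survive removal of its N-glycans. Its signal sequence is cut off slowly, and further delay might explain this. That is unproven, and the behavior of one overexpressed protein may not carry over to flies.

You can find out with four lanes. Load denatured samples in the order control, control plus PNGase F, treated plus PNGase F, and treated. Make sure that extra enzyme moves the digested bands no further. If the middle lanes line up, the shift comes from N-glycans and supports your claim. If they stay apart, report that mannose retention alone does not explain it. The sugars then account for approximately the outer-lane gap minus the middle-lane gap.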